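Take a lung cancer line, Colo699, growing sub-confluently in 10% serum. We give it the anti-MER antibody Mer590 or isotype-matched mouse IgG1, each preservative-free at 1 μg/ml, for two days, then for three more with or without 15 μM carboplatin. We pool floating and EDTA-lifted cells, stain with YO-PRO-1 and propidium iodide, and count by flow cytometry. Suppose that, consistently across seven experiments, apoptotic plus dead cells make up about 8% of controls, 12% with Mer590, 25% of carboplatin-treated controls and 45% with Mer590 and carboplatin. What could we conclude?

Let's start with what the dyes see. YO-PRO-1 enters cells whose membranes have become permeable early in apoptosis, and propidium iodide enters once they fail. Neither responds to bound antibody, and pooling floaters means we haven't discarded the dead. If Mer590 and carboplatin acted independently, survival would be 75% times 88/92, so we'd see about 28% dying. We see 45%.

Could the control IgG be distorting our baseline? It would have to protect strongly against carboplatin, pulling death from around 40% down to 25%. An irrelevant, preservative-free antibody at 1 μg/ml, amid milligrams per millilitre of serum protein, has no plausible way to do that, and any generic immunoglobulin effect is shared by both arms.

Could we be counting uncleared corpses? MER helps cells engulf apoptotic neighbours, so blocking it might raise the dead fraction without extra killing. But our dead-to-live ratio rises from 0.33 to 0.82, so control cultures would need to eat roughly 60% of their corpses. That is unlikely for sub-confluent carcinoma cells whose dying neighbours float away.

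We can conclude that Mer590 causes a little death alone and substantially increases carboplatin-induced death in Colo699, about 17 percentage points beyond independent action at these doses. That fits MER supporting survival under chemotherapy, although this experiment alone doesn't establish the signalling mechanism or synergy across doses.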